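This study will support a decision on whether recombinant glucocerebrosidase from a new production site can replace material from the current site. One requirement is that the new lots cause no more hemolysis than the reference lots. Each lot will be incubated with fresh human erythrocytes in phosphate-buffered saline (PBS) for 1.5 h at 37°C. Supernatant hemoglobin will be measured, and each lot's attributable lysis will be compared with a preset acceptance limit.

Attributable lysis depends on the zero, so the zero will be chosen before any lot is judged. Human erythrocytes can reportedly lyse in PBS alone, and indirect evidence suggests less lysis with bovine serum albumin (BSA). An enzyme that similarly lowered background would have its damage understated by PBS subtraction.

Every plate will carry PBS, BSA at the enzyme's molarity, time-zero wells and full-lysis wells. Attributable lysis will be 100 × (lot − baseline)/(full lysis − baseline). Uniformly high negative controls will prompt a check of cells, buffer and plates.

Either baseline may be used if both remain close to time zero. If PBS exceeds BSA, the plate will be repeated with an unrelated inert protein in triplicate at the same concentration. Agreement with BSA will establish the protein baseline. Without agreement, both calculations will be reported, and a lot reading no higher than PBS will count as hemolytic only if lysis increases with concentration or is specifically reduced by an inhibitor.

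A lot will be accepted if it meets the limit against the established baseline or, absent one, against both. Lots whose verdict changes with the baseline will be held for dose testing.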